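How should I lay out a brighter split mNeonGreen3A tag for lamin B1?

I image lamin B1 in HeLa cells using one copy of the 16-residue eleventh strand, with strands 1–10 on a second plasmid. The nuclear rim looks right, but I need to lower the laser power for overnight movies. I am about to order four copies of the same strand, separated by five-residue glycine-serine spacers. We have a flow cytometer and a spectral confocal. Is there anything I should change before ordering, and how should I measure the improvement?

Delete the last three residues, an aspartate and two methionines, from every copy. The full strand is excellent alone, but expect four copies to add only about a third more signal, even with spacers and plenty of partner. The repeats probably stick together through hydrophobic residues, leaving them unavailable to strands 1–10. The methionines join that predicted cluster, while the tail contributes little to the barrel.

1. Model your array alone to look for contacts between repeats, and inspect the assembled barrel to see which residues it can spare.

2. Keep positions 1–13 and your spacers. Make variants with one or two aspartates added to each repeat, so that neighbors may repel each other. Try these with and without the more polar tyrosine replacing phenylalanine 12.

3. Fuse each candidate to histone H2B or a trimmed SUMO domain, because unfused arrays are dim. If the supplier cannot synthesize the repeats, double a shorter unit by successive BglII/BamHI ligations. The junction encodes glycine and serine within the spacer.

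4. Test the candidates as four-copy arrays beside the native array, since single tags can hide the defect. Include single copies and intact mNeonGreen3A as benchmarks. Express a reference fluorophore from the tag's transcript and another marker with strands 1–10. Transfect a fourfold excess of the large-fragment plasmid, keeping total DNA constant.

5. In marker-positive cells, calculate B as the median ratio of green to reference signal. The gain is B(4)/B(1). Compare B with the intact protein too, because a weakened single tag inflates the gain.

6. Confirm that the emission spectrum is unchanged, and inspect highly expressing cells for aggregates, including after you move the winner onto lamin B1.

A good four-copy design should give a little over twice the signal of one copy. Self-association is inferred from a moderately confident structure prediction, and some edits may not help, so let the array measurements decide.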